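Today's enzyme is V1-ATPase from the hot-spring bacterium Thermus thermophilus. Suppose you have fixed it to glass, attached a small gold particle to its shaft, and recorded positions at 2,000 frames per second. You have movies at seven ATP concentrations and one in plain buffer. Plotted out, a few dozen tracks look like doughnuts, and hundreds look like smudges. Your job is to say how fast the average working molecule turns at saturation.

You will be tempted by the doughnuts. But most of your rotors may be among the smudges, and doughnuts can be the slow ones. Keeping only those could cost you something like a fifth of Vmax while Km and the fit look perfectly normal. That size rests on little evidence, and the suggested cause, extra drag on wide orbits, is unproven.

Nor can you just follow angles in the smudges, because noise throws points across the center and turns go missing. You need spectra both to choose particles and to time them.

First, track everything, including the buffer movie. Discard pairs, recognizable by brightness or orbit radius, and tracks that hop between particles.

Second, take the two-sided power spectrum of x + iy. Call the motor's side F and the opposite side R. Jiggling feeds both equally on average, whereas rotation feeds one.

Third, score each particle as sum(F − R)/sum(F + R). Start the sums at 10 Hz or 5% of the typical rotation rate, whichever is lower, and end at half the frame rate, here 1,000 Hz.

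Fourth, where a particle pauses, fit a robust piecewise trend to its angle and retain the longest stretch above a third of its top speed.

Fifth, fit a Gaussian to that stretch's F − R. Its center is your speed in revolutions per second.

Sixth, accept particles scoring at least 0.15 overall and 0.2 while spinning, provided the Gaussian holds at least 80% of the difference area. Plot score against apparent angular speed. Buffer should look symmetric about zero, and ATP should add one tail. Tighten the thresholds until almost no buffer particles pass, and mirror them to estimate false positives.

Finally, average by concentration and fit the kinetics. Test the estimator by comparing angle and spectral speeds on clean doughnuts, those with at most 2% of points inside a third of the radius. Test selection by comparing their spectral speeds with the other rotors'.

All this assumes sustained, mostly one-way turning well below 1,000 Hz. For dwells and substeps, you still need clean angle traces.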